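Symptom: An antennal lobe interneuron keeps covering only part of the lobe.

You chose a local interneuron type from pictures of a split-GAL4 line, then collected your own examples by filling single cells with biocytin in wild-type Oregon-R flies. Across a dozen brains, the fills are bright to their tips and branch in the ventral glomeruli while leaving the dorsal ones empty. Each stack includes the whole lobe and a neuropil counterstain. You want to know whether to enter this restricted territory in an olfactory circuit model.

Use the restricted territory, after routine checks on the fills.

A recurring partial arbor deserves suspicion when all the examples come from one genetic driver. A line can apparently truncate the neurons it labels, so further bright examples may only repeat the defect. In that case, you would check known cell types in the same line for shortening and confirm the target independently.

Here, the split-GAL4 pictures served only to choose a cell type. The neurons you measured grew in Oregon-R flies carrying no driver and were labeled after their arbors had formed. Driver effects therefore cannot explain the empty glomeruli, and you can follow the usual procedure.

1. Confirm that each preparation contains one filled cell, with a single soma and a continuous primary neurite. Match the type by soma position and neurite path.
2. Inspect the branch endings. Exclude any preparation with torn tissue, a damaged neurite or signal that fades gradually along a thick branch.
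3. Outline the lobe and its glomeruli in the counterstain channel, preferably with the fill hidden.
4. Trace the neuron and score each glomerulus as innervated or empty, applying the same criterion to every brain.
5. Calculate coverage for each cell as the number of innervated glomeruli divided by the number scored. For each glomerulus, also calculate the fraction of cells that enter it.
6. Give the model the observed ventral territory, and use the differences among cells to represent natural variation.
7. Report the strain, the filling method, the numbers of cells and animals, and any exclusions.

There is no need to obtain a second driver or run a whole-lobe version of the model. Many local interneurons normally innervate only a subset of glomeruli, and complete fills from wild-type animals are direct evidence of that anatomy.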